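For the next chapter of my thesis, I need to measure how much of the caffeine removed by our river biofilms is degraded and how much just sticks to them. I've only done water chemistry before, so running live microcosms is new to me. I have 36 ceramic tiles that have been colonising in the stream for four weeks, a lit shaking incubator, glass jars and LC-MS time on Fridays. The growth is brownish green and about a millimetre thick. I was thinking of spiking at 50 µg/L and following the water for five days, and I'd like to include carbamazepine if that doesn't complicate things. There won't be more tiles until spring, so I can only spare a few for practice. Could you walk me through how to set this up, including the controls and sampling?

I'd compare live and killed tiles, then extract the biofilms, because water measurements alone can't separate degradation from sorption. Include carbamazepine at the same concentration. It barely degrades, so it's a useful persistent reference, although it sorbs differently.

1. Practise on four tiles. Use two for a trial time course, since caffeine could disappear within a day, and two to check extraction recovery from spiked biofilm.

2. Allocate twelve live and twelve killed tiles, one per jar, harvesting four of each at 6, 48 and 120 hours. Keep four as unspiked blanks, since rivers often contain caffeine, and four as spares. Randomise across stream positions.

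3. Add triplicate spiked jars of water alone and water with a clean tile to reveal losses without biofilm.

4. Transport tiles submerged and cool. Acclimatise for 48 hours in about 200 mL of filtered river water, loosely covered, at stream temperature and 60 rpm, with twelve hours of modest light daily.

5. Kill the control tiles overnight in 2% formaldehyde in a fume hood, then rinse thoroughly and collect the waste. Check that they no longer consume oxygen in darkness, and incubate them in sterile river water. Autoclaving also works but alters sorption more.

6. Renew the water and spike from an aqueous stock, since solvent feeds bacteria. Take 1 mL at 0, 2, 6 and 24 hours, then daily. Centrifuge, add isotope-labelled internal standards and freeze for Friday. Weigh jars to track evaporation, and check pH, which photosynthesis raises.

7. At harvest, drain and scrape each tile, then weigh the biofilm before and after freeze-drying so you can correct for trapped water. Add internal standards and extract twice by sonicating in methanol.

Estimate biodegradation as the mass added minus that in the water, biofilm and withdrawn samples, less any unexplained loss in killed jars. Report it as biotransformation, since losing caffeine doesn't prove mineralisation. Keep coffee and tea well away from the samples.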